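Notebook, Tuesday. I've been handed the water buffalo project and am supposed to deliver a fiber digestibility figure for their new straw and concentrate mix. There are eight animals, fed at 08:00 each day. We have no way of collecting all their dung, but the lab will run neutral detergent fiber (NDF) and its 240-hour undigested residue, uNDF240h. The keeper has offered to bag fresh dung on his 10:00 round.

That round is only two hours after feeding, which worries me. In cows fed a dry mixed ration each morning, fecal uNDF240h and calculated fiber digestibility tend to bottom out at 0–4 hours and peak near 12. More 10:00 bags could just repeat a low reading.

For cows I would sample at 8 hours, or average 12 and 24 hours. That guidance is thinly supported even in Holsteins, so I need the buffalo's own curve.

I'll sample several animals every 3 hours, day and night, for three days, along with their feed. I'll analyze each time point and a composite of equal dry weights for each animal. On a dry matter basis, I'll calculate:

Digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]

Any hour that consistently falls on one side of the animals' own composites is out. I'll ask the keeper to collect from all eight for three days at an hour that agrees, and otherwise I'll stay with composites.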